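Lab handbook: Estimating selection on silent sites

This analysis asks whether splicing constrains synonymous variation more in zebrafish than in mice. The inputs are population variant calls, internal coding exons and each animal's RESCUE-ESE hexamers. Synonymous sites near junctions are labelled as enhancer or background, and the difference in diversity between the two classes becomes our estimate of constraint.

1. Check each list's bases before labelling sites. Verified enhancers are often A-rich, whereas most zebrafish predictions are C-rich and could mislabel both classes.
2. Regress amino acid frequencies on distance from junctions. These slopes need no motifs and are similar in fish and mammals.
3. Rank-correlate the slopes with each amino acid's codon enrichment in the list. A positive value means the list favours residues that junctions avoid.
4. If either list fails, label both species using shared hexamers, then human ones, retesting each. Neither is proven in fish, so distrust list-dependent estimates.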